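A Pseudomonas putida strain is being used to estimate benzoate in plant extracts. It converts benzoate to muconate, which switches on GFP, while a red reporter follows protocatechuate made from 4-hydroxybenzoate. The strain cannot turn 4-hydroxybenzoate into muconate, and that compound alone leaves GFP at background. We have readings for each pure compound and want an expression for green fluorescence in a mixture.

Start from background, F_none. Benzoate (A) adds a response R, so F_A = F_none + R. The other substrate (B) can alter uptake, regulation or physiology, scaling that response by E, so F_AB = F_B + E × R. Eliminating R gives

E = (F_AB − F_B)/(F_A − F_none).

Without benzoate, R is zero, so a dark B-only control reveals nothing about E. Measure all four conditions at unsaturated doses with biological replicates. Independence predicts 1. If E is reliably higher, titrate B downward, since traces may suffice, then delete the suspected linking enzyme and remeasure.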